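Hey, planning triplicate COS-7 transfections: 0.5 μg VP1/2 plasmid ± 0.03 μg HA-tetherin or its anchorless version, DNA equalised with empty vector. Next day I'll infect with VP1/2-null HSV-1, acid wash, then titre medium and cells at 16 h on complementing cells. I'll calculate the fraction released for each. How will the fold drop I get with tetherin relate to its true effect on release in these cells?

VP1/2 is essential for making infectious HSV-1, so although the null virus can enter any cell, only those expressing your VP1/2 plasmid will yield infectious progeny. Plasmids mixed before complex formation generally enter the same cells, which means your titres come from the population that also received tetherin. Untransfected cells therefore won't dilute the effect, even if transfection efficiency is modest.

With about 17 times less tetherin plasmid by mass, could many producers miss out on it? Transfected cells typically take up many plasmid copies, and those making enough VP1/2 to contribute most of the virus are the likeliest to express both. A few escapers would only soften the result. As a rough illustration, if they accounted for 5% of production, a true fivefold reduction would read as about fourfold. They would dominate only if the block were nearly complete.

The acid wash inactivates leftover extracellular inoculum, and dividing the medium titre by the combined medium and cell titres allows for differences in total yield between wells.

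So your fold drop should be a good approximation of tetherin's true effect on infectious virus release at this expression level, with no correction for transfection efficiency. Divide the fraction released with empty vector by the fraction released with tetherin, and expect the anchorless version to sit near empty vector.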